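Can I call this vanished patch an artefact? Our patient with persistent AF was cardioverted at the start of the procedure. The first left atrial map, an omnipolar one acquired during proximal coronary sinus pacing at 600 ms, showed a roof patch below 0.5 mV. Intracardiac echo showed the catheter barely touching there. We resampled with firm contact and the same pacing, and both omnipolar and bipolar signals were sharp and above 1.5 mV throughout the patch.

Yes, you can treat it as a contact artefact. A disappearing zone needs more care when it was found during AF and then checked only at a slow rate. Some tissue loses voltage only when activated rapidly, so in that situation you would add a map paced at 250 ms before dismissing anything.

Your first map, however, was already paced at 600 ms, from the same site as the repeat. Rate and rhythm never changed between the readings, so recovery at a slower rate cannot explain the higher voltage. What changed was contact, and you saw that directly on echo. The omnipolar signal itself recovered, so switching to bipolar measurement does not explain it either.

Proceed with the usual clean-up. Confirm that the new points cover the same piece of roof and come from captured beats, delete the poorly apposed points, and recalculate the low-voltage area with your 0.5 mV cutoff. Note why the points were replaced. You do not need rapid pacing to settle this question.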